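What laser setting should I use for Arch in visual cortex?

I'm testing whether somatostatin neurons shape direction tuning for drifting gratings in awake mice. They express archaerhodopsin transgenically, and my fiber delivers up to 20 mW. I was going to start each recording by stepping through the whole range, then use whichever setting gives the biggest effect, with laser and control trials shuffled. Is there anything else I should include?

I would drop that opening power series. Inhibition keeps awake cortex stable, and taking away too much can wipe out sensory responses and leave bursting that never resolves. If that happens during setup, your shuffled trials all sample an abnormal circuit. Tuning could look identical with and without the laser even if these neurons normally matter.

The evidence is thin. One lab saw the lasting change with halorhodopsin in auditory cortex, without quantifying it, and the masking of tuning effects is inferred. Experience elsewhere varies. With transgenic Arch, 2–15 mW by fiber can raise sound-evoked firing only moderately, without epileptiform activity. But bright light may silence only partially, so that does not show that near-complete silencing is safe. Let your own recordings decide, as follows.

1. Before any laser exposure, save spontaneous activity and grating responses. If activity is already low and bursty, look for bleeding, drill heating, or damage from repeated insertions.
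2. With a blank screen, work upward from very dim, brief pulses. **Stop as soon as spontaneous firing clearly increases, and keep that setting.** Do this for each mouse.
3. Express the population increase as 100 × (on − off)/off. Start with 25–100% as your acceptance range, and match the increase if you add another interneuron type.
4. Shuffle trials as planned, with light beginning 500 ms before the grating and ending 300 ms after it. The numbers here come from auditory work, so recalibrate them for your opsin and area.
5. Subtract the 200 ms prestimulus baseline separately for each condition, clip negative responses to zero, and compare |A − B|/(A + B), where A and B are responses to opposite directions.
6. After calibration and again when you finish, check laser-off firing rates, burstiness, and grating responses against step 1.

If those measures have shifted and stay shifted, a null tells you little, and you should retry gently in a fresh mouse before considering more power. If they hold, you can interpret the comparison, although partial suppression can still miss a real contribution.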